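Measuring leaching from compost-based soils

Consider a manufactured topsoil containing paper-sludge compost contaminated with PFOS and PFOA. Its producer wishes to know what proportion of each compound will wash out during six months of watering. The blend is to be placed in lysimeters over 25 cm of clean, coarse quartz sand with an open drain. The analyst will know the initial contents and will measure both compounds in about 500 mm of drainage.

A leachate sample records only what has passed through every layer above the outlet. In steadily irrigated lysimeters holding contaminated topsoil, a thick layer of drained quartz sand holds back PFOS so strongly that months pass before the main breakthrough begins. PFOA is delayed much less. Leachate totals can thus seriously understate PFOS release and exaggerate the difference between the compounds. With a compost blend, the working assumption should likewise be that the sand stores some PFOS.

Begin at the design stage by estimating the delay. For thick, coarse beds at roughly 20% saturation, modelling gives this guide:

mean PFOS delay (mm of drainage) ≈ 60 × bed depth (cm)

Here that is 1,500 mm, three times the planned drainage. The estimate may be too large, and concentrations start rising long before the mean is reached, so it is followed by a direct check.

Prepare two small outlet assemblies, one with the intended sand and one bare. Supply both by drip with a single PFOS solution as weak as the expected leachate, using the real unsaturated flow per unit area. A quick flooded test is no substitute, since PFOS breaks through immediately in fast, saturated columns with thinner beds. Express the additional lag as cumulative drainage and set it against the 500 mm available.

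Where the lag takes a considerable portion of that total, the first thing to try is a thinner layer or none. Whether this improves the measurement must be checked in small units containing the actual blend, because contaminated fine particles may reach the outlet and the blend's water content may change.

Where the layer is kept, represent its retention explicitly in the model and continue long enough to observe the main breakthrough. Units packed saturated and drained suddenly give a minor pulse first, whose decline does not mark the end of leaching.

Finally, extract the sand and the remaining blend, and compare their contents plus the leachate total with the initial inventory. Calculate the proportion released by adding the mass in the sand to the mass in the leachate and dividing by the initial mass.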